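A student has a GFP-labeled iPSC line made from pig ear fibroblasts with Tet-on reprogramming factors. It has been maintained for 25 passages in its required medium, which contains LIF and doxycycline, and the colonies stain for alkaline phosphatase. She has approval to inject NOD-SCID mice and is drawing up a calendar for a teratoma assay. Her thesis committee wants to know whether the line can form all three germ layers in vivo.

**1. The usual calendar gives two weeks of doxycycline for engraftment, then a month or more without it for differentiation. Why might that fail here?**

Cells that need the transgenes in culture can still need them in an established tumor. Shrinkage can start about three days after withdrawal, and the diameter may halve within a week. Since volume scales with diameter cubed, that leaves about one eighth of the tissue. A two-week graft may not even be palpable, so early, prolonged withdrawal risks a false negative.

**2. What should she do instead?**

She should grow the tissue first, let size determine withdrawal, and harvest soon afterward.

- Keep cultures in 2 µg/mL doxycycline until collection, then inject 1.5 million cells subcutaneously without matrix.
- Use at least six mice per group, since perhaps half will form tumors. Follow a group without doxycycline for the same total time.
- Supply 2 mg/mL doxycycline in drinking water from injection until the tumor approaches 10 mm, within humane limits. Allow two to four weeks for it to appear and about seven to reach size.
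- Change to plain water and measure daily.
- Harvest after seven days, or earlier if the diameter halves or falls to 5 mm. Do not wait for regrowth.
- Combine histology with staining for βIII-tubulin (ectoderm), smooth muscle actin (mesoderm) and SOX17 (endoderm), all of which can be detectable by then. Require overlap with GFP to exclude mouse tissue.

**3. How far can she trust the schedule and the result?**

The timings rest on a single karyotypically abnormal line, and some lines form no tumors even with doxycycline. If she needs more mature tissue, she should pilot longer withdrawal in extra mice and choose the harvest day from their regression curves. Positive staining shows three-lineage differentiation after transgene-supported growth, but does not establish complete reprogramming.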